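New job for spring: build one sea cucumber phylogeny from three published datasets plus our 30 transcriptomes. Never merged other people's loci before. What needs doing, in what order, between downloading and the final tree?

The main job is getting everything into one set of orthologs, because each study will have defined its loci differently. I'd go back to assemblies or reads and call the loci afresh.

1. Build a sample sheet with accessions, vouchers and data types. Reconcile names against WoRMS and remove specimens duplicated between studies.
2. Trim and assemble reads consistently, for example with fastp and Trinity for transcriptomes, then predict proteins with TransDecoder and keep one isoform per gene.
3. Check completeness with BUSCO and screen for contamination.
4. Call orthologs with OrthoFinder if everything is a transcriptome or genome. If a study used target capture, extract its targets from all the other samples instead. Include sea urchin outgroups.
5. Align with MAFFT, trim lightly, drop fragments and keep loci with at least 50 percent of taxa, checking that each source is represented.
6. Build gene trees in IQ-TREE with aBayes support, prune paralogs and abnormally long branches, then realign and rerun.
7. Infer both a partitioned concatenated tree and a weighted ASTRAL tree, and repeat at 75 percent occupancy to check stability. If many loci are confined to clades, add support-weighted ASTRID, which tends to tolerate that better. If poor overlap forces you to accept scattered absences of roughly 80 percent or more, weighted ASTRAL may lose its advantage, so compare Asteroid, unweighted ASTER (the newer ASTRAL) and ASTRAL-III.

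Check locus overlap before committing to assembly, since a dataset of a few Sanger markers is better placed on the finished backbone. Keep species shared between studies as separate tips at first. They should pair up, and grouping by study warns of a batch effect.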